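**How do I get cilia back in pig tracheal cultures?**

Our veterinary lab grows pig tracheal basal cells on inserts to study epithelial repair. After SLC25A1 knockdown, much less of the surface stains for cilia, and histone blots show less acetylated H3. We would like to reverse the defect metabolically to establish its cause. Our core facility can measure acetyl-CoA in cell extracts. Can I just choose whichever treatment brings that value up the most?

**Best answer**

No, because that could select a treatment that costs you more cilia. ACSS2, which makes acetyl-CoA from acetate, can raise the total. Yet in human airway basal cells short of SLC25A1, ACSS2 plus acetate deepens the ciliation defect. An extract cannot tell you whether the acetyl-CoA is available where it is needed.

I would not assume that pig cells behave identically, and acetate does restore histone acetylation in some other cells lacking ACLY. Start with the supply you interrupted, and test substitution separately.

First, add back knockdown-resistant SLC25A1, alongside an equally expressed transport-dead version. Human R282H is one option, but check the numbering if you use the pig gene. Only wild type should work if transport matters.

Next comes the key metabolic rescue, which is citrate itself. Check for the uptake transporter SLC13A5 and express it if it is scarce. Compare transporter alone with transporter plus citrate, and have the core confirm that intracellular citrate increases. Partial recovery is a reasonable hope. Also knock down ACLY to see whether losing citrate cleavage mimics losing export.

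Then vary ACSS2 and acetate independently in both control and knockdown cells, allowing for improvement or deterioration. Find out how much acetate your medium contains, since millimolar background levels can hide any effect of a supplement.

Choose the winner by differentiation. Examine FOXJ1 promoter accessibility and H3K27 acetylation near day 2 of air exposure, then ciliated area, FOXJ1 transcripts and goblet cells near week three, adjusting to your cultures' pace. Loss of both lineages suggests a broader block.

If citrate helps and ACLY loss matches, an acetate failure fits dependence on citrate-derived acetyl-CoA. It would not prove separate pools, especially if ACSS2 also harms your controls.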